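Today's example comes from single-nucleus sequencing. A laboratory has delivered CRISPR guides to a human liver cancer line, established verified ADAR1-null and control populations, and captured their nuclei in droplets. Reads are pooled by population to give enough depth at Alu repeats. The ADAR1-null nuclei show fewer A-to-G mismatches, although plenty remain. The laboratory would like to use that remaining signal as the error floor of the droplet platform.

Think about what a nucleus contains. It is full of unspliced RNA, and it is where ADAR2 works. That enzyme can keep editing most of the affected transcripts, mainly in their introns, at cluster levels approaching half of normal. This supposed error floor may therefore contain a great deal of biology.

To measure the real floor, add a population lacking both ADAR1 and ADAR2. Define clusters in the control nuclei, then calculate G/(A+G) over the same reference adenosines in every population, skipping thinly covered regions. Believe a cluster if removing both enzymes removes at least 85 percent of its signal. Call it an artifact if it hardly moves, and withhold judgment in between. For ADAR1 dependence, divide the drop in the single knockout by the drop in the double.

Not every laboratory finds a large residual, so test your own nuclei. Search each knockout from scratch, and compare editing-type clusters with C-to-T and G-to-A controls. Any excess due to ADAR2 should disappear when both enzymes are gone.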